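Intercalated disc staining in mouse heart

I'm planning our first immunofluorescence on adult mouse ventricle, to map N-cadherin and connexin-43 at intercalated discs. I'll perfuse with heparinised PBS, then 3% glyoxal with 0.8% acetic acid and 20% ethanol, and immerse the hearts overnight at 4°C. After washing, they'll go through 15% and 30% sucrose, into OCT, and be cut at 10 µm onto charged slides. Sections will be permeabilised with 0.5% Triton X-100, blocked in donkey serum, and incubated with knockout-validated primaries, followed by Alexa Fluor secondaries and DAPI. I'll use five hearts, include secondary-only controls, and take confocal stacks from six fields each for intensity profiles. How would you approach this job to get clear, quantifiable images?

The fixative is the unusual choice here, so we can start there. Has this mixture been shown to suit heart? Acid and ethanol come from recipes for cultured cells and brain, and nothing in the plan tests them on intercalated discs. Knockout validation establishes specificity, and secondary-only sections show background, but neither reveals signal lost during fixation. We could mistake mediocre staining for the antibodies' limit.

Chemistry alone cannot tell us whether either additive helps or harms. It has been found experimentally in mouse heart, though the evidence is limited, that even 0.8% acetic acid cuts N-cadherin signal-to-noise severalfold and also weakens connexin-43. Ethanol brings no benefit. That would flatten the very profiles we want to measure.

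I would perfuse and immerse in plain 3% glyoxal in PBS, keeping the remaining steps. Before committing all five hearts, we should check peak-to-valley ratios in the first against tissue fixed for 15 minutes in 4% paraformaldehyde.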